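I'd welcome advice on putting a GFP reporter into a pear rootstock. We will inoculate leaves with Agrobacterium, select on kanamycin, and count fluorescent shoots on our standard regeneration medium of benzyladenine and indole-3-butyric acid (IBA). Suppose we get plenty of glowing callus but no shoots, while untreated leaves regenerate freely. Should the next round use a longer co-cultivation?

Try another auxin first, because adjusting infection alone can miss a medium that works. Podarok Magaracha grapevine leaves stall like this on kanamycin. Extra IBA doesn't help them, whereas indole-3-acetic acid (IAA) in its place gives occasional transgenic shoots. That benefit isn't established for pear, so test it.

Divide one inoculated batch between your standard medium and the same medium with 0.4 mg/L IAA replacing IBA, under identical selection and lighting. Expect low yields and allow several hundred explants each, since two near-empty counts settle nothing. Choose by independent fluorescent shoots per explant.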